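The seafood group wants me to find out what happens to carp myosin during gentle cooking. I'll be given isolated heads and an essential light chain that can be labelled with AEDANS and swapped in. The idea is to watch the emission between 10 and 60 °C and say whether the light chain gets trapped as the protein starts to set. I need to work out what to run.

Most people would melt the heads, look for a move to the blue and call it trapping. I'd be tempted too, except that a liberated chain can also go blue. That is known for AEDANS on the LC1 of the standard skeletal preparation, where free and bound differ by around 5 nm. Whether my carp chain does it is something I have to measure.

My first run, then, is the tagged chain with no heavy chain present. Both it and the heads go through a desalting column, as unattached dye would bias them red. I want replicate spectra of each at 10 °C, with buffer and labelling position held constant, followed by the lone chain all the way to 60 °C.

A chain that always matches the cold heads or sits redder would send me after burial or aggregation. One that dips bluer leaves escape in play. Spinning the cooked sample won't choose for me, because escape and trapping can coexist. In that case I'll give the group both explanations, unless another technique shows escape keeping pace with the shift and covering its full size.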